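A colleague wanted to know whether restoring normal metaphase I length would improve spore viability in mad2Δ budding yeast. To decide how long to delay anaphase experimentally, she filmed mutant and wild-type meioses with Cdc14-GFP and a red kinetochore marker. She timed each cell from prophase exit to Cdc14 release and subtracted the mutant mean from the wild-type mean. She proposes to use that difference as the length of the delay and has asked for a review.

Remeasure with Rec8-GFP before choosing the delay. Time metaphase I from kinetochore splitting to the onset of sudden, persistent loss of most Rec8, and use the wild-type duration minus the mutant duration. Cdc14 is unsuitable because mad2Δ and mad1Δ cells, though not mad3Δ cells, frequently release it before splitting marks the start of metaphase. Also list the time from kinetochore reclustering at prophase exit to splitting on its own. The mutant takes longer over that stage, so including it would mask some of the lost metaphase time that the experiment is meant to restore.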